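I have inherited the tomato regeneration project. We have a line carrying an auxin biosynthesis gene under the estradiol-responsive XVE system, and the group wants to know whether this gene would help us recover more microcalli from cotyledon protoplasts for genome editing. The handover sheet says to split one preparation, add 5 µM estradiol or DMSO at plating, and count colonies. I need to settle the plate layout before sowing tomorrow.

I should sow the wild-type parent too, and compare it with the line under every treatment, including no estradiol. XVE can leak, and a little extra auxin may be all these cells need. In that case my DMSO wells would already contain the benefit, 5 µM might overshoot, and I would reject a useful gene.

Both genotypes will go in at equal density in our usual medium. Each gets an untreated well, plus vehicle, 0.1, 1 and 5 µM estradiol, all at 0.1% DMSO. I want that series twice, at plating and just before first division, since the later addition may work better. These starting points rest on limited Arabidopsis work, so I must first watch when tomato cells divide.

I will score calli per protoplast plated across three isolations, block by isolation, and correct the genotype comparisons for multiple tests. RT-qPCR on wild-type, uninduced and induced cultures will show whether my zero is really a low dose. Any advantage without inducer needs confirming in a second line, because insertion site could also explain it.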